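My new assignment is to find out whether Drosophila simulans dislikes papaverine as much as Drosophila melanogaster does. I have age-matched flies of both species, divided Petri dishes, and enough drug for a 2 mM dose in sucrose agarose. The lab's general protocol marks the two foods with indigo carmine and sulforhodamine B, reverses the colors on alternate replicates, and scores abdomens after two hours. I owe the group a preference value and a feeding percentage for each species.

Gut color records a meal only for as long as the dye remains visible, and papaverine food has been observed to dim indigo carmine over time. On our reversed replicates, blue papaverine could therefore leave no trace. I would mistake some feeders for nonfeeders and some flies that ate both foods for strict avoiders. Pooling with the good replicates would merely halve the distortion.

So I am dropping the reversal for both species. The papaverine half of every dish gets sulforhodamine B at 0.5 mg/mL, the plain half gets indigo carmine at 0.25 mg/mL, and only left and right alternate. The species might differ in their liking for the dyes, so each also needs dishes with both colors in sucrose alone.

My preference value will be red minus blue, divided by the sum of red, blue and purple. My feeding percentage will be the share of all flies with any color, and dishes must reach 50% to count.

I have no figures for how fast or how far the blue fades. I will compare each dye with and without 2 mM papaverine, both freshly poured and after the whole storage and assay time.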